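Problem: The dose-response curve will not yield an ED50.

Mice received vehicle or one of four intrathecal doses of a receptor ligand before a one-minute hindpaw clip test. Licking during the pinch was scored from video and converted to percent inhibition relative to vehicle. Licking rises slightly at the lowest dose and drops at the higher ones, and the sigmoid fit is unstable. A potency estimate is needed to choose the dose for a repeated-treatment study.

The usual first fix is to drop the odd dose or constrain the fit. Hold off, because steadily increasing pain could also produce this shape. As the response intensifies, paw shaking can crowd out licking, which then registers as inhibition.

1. Return to the footage and time every shaking and licking episode, keeping seconds and bouts. Cover the dosed baseline, the clip minute, and a set interval after release. Start with five minutes and verify that vehicle animals recover within it.
2. Plot three primary curves against dose: clip-on shaking, clip-on licking, and post-release licking.
3. Where shaking climbs and licking lingers after release, treat the dose as sensitizing. Do not derive an analgesic ED50 from it.
4. Fit analgesic potency only if responding declines, nothing replaces it, and motor function is preserved.

For a single fitting variable, use (shaking seconds + licking seconds) / observed seconds during the pinch, counting overlap once. This index is unvalidated, so display both components. Displacement itself rests on limited evidence, so look for the trade-off in individual mice.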